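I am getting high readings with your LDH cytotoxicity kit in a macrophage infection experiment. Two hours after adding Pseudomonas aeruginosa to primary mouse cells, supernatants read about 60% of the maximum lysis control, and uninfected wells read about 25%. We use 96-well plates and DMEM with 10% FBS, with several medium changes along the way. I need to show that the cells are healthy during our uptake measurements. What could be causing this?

The likeliest cause of the 25% baseline is LDH in your FBS, while the rise to 60% probably reflects real damage by Pseudomonas. Read complete medium without cells first. If it approaches the uninfected value, subtract it from all readings, including maximum lysis, and use 1% heat-inactivated serum during the assay.

If that blank is low, the medium changes are probably injuring the cells. Use fewer changes, pipette warm medium down the wall and never let wells dry. Give maximum lysis wells the same handling and final volume, and confirm complete lysis under the microscope, since a low maximum inflates every percentage.

P. aeruginosa can kill macrophages within two hours through type III secretion, particularly ExoU strains such as PA14. Try MOIs of 1, 5 and 10 for 30, 60 and 120 minutes, and choose conditions that give measurable uptake with LDH near the uninfected level. Include bacteria without cells to check for assay interference. If toxicity persists, a secretion mutant such as pscC can confirm the cause, although it may also change uptake.

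To show that the cells are healthy, add propidium iodide imaging of parallel wells at your uptake endpoint. Each medium change discards released LDH, so a low reading alone can miss earlier death.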